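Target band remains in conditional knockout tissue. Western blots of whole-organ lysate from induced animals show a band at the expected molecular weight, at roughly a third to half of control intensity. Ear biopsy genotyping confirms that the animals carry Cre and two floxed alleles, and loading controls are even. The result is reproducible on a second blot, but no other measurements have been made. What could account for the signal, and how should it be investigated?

Most likely, the band is real protein from cells that Cre never targeted. Ear genotyping establishes that the alleles are present, but says nothing about deletion in the organ. In order of likelihood, the possibilities are these:

- Other cell types express the protein. Sorting or dissecting out the targeted population should remove the band.
- Recombination is incomplete. A mosaic of positive and negative target cells calls for longer or repeated induction.
- The protein is long-lived. If the transcript is gone, collect tissue two to four weeks later.
- The antibody recognizes something else of similar size. Try an independent antibody, ideally against the deleted region, with a known negative sample.

Start with recombination-specific PCR on DNA from the organ and RT-qPCR with a primer inside the floxed exon, comparing at least three knockouts with induced Cre-negative littermates. No deletion product points to failed induction. Transcript remaining at a third to half of control suggests undeleted cells, whereas nearly absent transcript suggests persistent protein or cross-reactivity.

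Then stain sections alongside a marker for the targeted cell type, since bulk measurements cannot separate mosaic deletion from expression in neighboring cells. If the antibodies remain doubtful, use exon-specific in situ hybridization or targeted mass spectrometry. At the next harvest, freeze half of each organ and fix the rest so that every measurement comes from the same animals.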